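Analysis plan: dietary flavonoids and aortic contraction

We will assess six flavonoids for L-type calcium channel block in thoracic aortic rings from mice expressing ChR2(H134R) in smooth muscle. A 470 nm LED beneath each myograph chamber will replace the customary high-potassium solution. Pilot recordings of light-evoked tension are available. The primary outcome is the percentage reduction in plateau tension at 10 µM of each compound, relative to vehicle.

Irradiance will be fixed first, from light-response curves spanning 0.01 to 7 mW/mm² with and without 1 µM nifedipine. We will work below the highest intensity at which 1 − T(nifedipine)/T(control) is at least 0.95, where T is fitted plateau tension. Submaximal force is acceptable, because bright light sustains contraction despite L-type block, apparently by calcium entry through ChR2, and would hide active flavonoids. It also alkalinizes cells, so exceeding 0.1 mW/mm² will require verified stable intracellular pH. Each run will include nifedipine, and substantial surviving contraction will prompt dimmer light.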